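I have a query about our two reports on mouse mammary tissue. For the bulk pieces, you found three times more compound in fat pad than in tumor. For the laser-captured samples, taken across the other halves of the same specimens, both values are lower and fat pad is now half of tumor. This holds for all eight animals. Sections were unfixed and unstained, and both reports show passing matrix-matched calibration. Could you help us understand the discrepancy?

The most likely explanation is that laser capture under-measured both tissues, but fat pad about six times more severely, reversing their ranking. Passing matrix-matched calibration does not exclude this, because calibrators and internal standard added at extraction skip sectioning and capture, and need no release from tissue. For now, we would place more weight on the bulk results and set the laser capture ratio aside.

Compound may have been lost with lipid. Fat stays soft at ordinary cryostat temperatures and can smear onto the blade or spread over the slide on thawing, taking a lipophilic compound with it, even without fixation or staining.

The second possibility is normalization. Bulk results are based on weight, whereas captured amounts are usually calculated from area and nominal thickness. Torn sections or incomplete collection would lower both values, particularly in fat. Third, the small-scale extraction may recover compound poorly from lipid. Fourth, the compound may degrade during capture at room temperature, at different rates in each tissue.

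A real sampling difference is also possible. If the captured fat pad regions favored ducts and stroma over adipocytes, both reports could be correct for what they sampled, although that alone would not explain the lower tumor values. Agreement across all eight animals makes chance differences between halves unlikely.

We suggest first reviewing the capture images and calculations, then comparing three preparations of adjacent sections from two or three specimens: whole sections placed directly into cold, preweighed tubes, whole sections mounted and laser captured, and a solvent rinse of those slides afterward. If the direct sections reproduce the bulk ratio and the captured ones do not, the loss occurs during mounting or capture, and compound in the rinse would confirm it. A clean rinse would prompt a stability test in each tissue. If the direct sections are also low, we would test a stronger extraction and assay the remaining block.

If loss is confirmed, we would repeat with thicker sections cut at about minus 30 °C or colder, minimal warming, and collection straight into solvent. For any consistent remaining loss, we would divide captured values by that tissue's recovery (the geometric mean of each animal's captured-to-bulk ratio under the same protocol) and report them as scaled, with confidence intervals. Should recovery remain poor, weighed frozen punches would give a more reliable regional comparison.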